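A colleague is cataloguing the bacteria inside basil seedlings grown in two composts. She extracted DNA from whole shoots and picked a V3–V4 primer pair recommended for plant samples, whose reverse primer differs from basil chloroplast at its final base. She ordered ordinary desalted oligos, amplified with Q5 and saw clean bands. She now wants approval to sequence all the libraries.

The oligos are unprotected, and Q5 proofreads. Expect it to remove the terminal mismatch that could otherwise nearly eliminate chloroplast, so those bands may be largely basil. Reorder the reverse primer with a phosphorothioate linkage between its final two bases, or repeat with non-proofreading Taq. Reports conflict, and one grapevine exception remains unexplained, so first sequence a few extracts alongside standard-primer controls. Even in grapevine galls, 30–90% bacterial reads is a provisional expectation only after a pilot shows suppression, with mitochondria supplying most others. Seedlings may give less.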